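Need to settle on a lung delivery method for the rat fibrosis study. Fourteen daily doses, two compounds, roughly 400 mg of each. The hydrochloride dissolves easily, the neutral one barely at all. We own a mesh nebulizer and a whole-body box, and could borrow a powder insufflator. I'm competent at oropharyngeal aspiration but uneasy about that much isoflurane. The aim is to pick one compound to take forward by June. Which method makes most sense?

I'd use oropharyngeal aspiration for both, because it delivers comparable doses with little waste. Ten 300 g rats at 3 mg/kg for fourteen days need 126 mg before overage.

- Give about 1 mL/kg in a shared vehicle, such as saline with 0.1% polysorbate 80. Mill the neutral compound to a fine, uniform suspension.
- A few minutes of isoflurane daily is generally tolerated. Match it in controls, keep rats warm and track weights.
- Pilot lung levels and tolerability first, since undissolved particles can cause inflammation.

The box would waste most of your material and favour the soluble compound. Insufflation still needs anaesthesia and delivers less consistently, so borrow the device only if you can't make a usable suspension.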